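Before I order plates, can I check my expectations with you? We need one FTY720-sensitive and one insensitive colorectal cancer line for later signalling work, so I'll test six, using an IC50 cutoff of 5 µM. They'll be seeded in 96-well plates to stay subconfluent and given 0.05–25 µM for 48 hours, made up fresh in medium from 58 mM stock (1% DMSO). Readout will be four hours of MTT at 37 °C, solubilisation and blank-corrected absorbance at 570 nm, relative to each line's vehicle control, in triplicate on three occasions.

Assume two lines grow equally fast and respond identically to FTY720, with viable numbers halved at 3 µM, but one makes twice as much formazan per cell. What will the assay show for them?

Let's write the signal as viable cells multiplied by formazan per cell. When we subtract the blank and divide by that line's own vehicle control, a constant twofold difference cancels. For illustration, one line falls from 0.6 to 0.3 and the other from 1.2 to 0.6, and both read 50%.

Now suppose we wrongly called the darker line insensitive, despite clean blanks and healthy controls. Working backwards, we would suspect a signal ceiling, from limited MTT reduction or the reader's range, which would depress the control and inflate apparent survival. How much would we need? Even with a shallow Hill slope of one, true survival at 5 µM is about 38%. To read that as 50%, the control must be under-read by about a quarter relative to the treated wells, and by more for a steeper curve. That is substantial saturation, unlikely with subconfluent cells and ordinary absorbances. A cell dilution series when we choose seeding densities would reveal it.

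We might also suspect that FTY720 changes formazan production per surviving cell, since it affects nutrient uptake and membrane trafficking. Vehicle wells cannot show that. However, we have assumed identical drug responses, so any such shift would be shared and would not separate these lines.

We should therefore see about twice the blank-corrected absorbance in one line, but essentially overlapping normalised curves, each with an IC50 near 3 µM. Both will be classed as sensitive under your 5 µM cutoff.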